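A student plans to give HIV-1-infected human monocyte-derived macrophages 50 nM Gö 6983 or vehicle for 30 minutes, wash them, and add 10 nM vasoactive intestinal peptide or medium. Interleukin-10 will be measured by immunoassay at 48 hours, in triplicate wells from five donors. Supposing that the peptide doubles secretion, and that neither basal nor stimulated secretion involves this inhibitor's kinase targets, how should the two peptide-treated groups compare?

Since you are supposing that the inhibitor's targets, the protein kinase C isoforms, play no part, a difference would need some other action of the pretreatment. The main candidate is inhibition of another kinase. The peptide signals largely through cAMP and protein kinase A, and bisindolylmaleimides such as Gö 6983 do lose selectivity at high concentrations. However, 50 nM is only several times the concentration that half-inhibits the sensitive protein kinase C isoforms in vitro, and far below what should affect protein kinase A in cells. The compound is also reversible, so washing lowers exposure further.

You might also wonder about cell loss or stress reducing secretion. That would have to remove a substantial share of the output to obscure a doubling, which is unlikely after 30 minutes at this dose. Both groups also receive the same solvent and washes.

The two peptide-treated groups should therefore secrete about the same amount of interleukin-10 at 48 hours, each roughly twice its corresponding medium control. Absolute concentrations will vary between donors, but within each donor the inhibitor-to-vehicle ratio should be close to one.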